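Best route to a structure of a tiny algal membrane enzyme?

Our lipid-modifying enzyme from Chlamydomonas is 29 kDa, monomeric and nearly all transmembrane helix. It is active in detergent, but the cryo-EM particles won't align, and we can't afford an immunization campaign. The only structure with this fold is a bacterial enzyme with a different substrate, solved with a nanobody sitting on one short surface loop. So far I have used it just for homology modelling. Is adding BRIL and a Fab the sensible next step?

That bacterial structure may already give you a binder. Move its loop onto your enzyme and use its nanobody. This can be stiffer than BRIL, whose junctions may hinge and smear the enzyme when you align on the Fab.

First confirm that the nanobody really contacts mainly that loop. Your counterpart should be about as long, variable among orthologs and safe to mutate. If the epitope spans several loops, or yours is needed for catalysis, use BRIL.

Otherwise, overlay the structures and transplant the complete epitope segment, splicing where the backbones match, in register and with no linkers. Bring along neighbouring residues that hold the loop or touch the nanobody.

For bulk, copy the Fab-contacting framework positions from TC-Nb4 into the nanobody without altering its antigen contacts. It should then bind NabFab, the universal anti-nanobody Fab. Include the anti-Fab elbow nanobody and check for four-component coelution.

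The precedent is one mitochondrial carrier, so your fold is less certain. Test expression and activity against wild type, look for side chains in the enzyme itself, and regard the transplanted loop as artificial.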